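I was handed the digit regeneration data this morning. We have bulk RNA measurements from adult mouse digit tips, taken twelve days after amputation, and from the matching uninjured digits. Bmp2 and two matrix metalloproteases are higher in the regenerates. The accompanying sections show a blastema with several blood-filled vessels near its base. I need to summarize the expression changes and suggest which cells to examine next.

Most people would report tissue enrichment and then look at mesenchyme, epidermis, endothelium and leukocytes. Do those full vessels change anything? In adult newts, nucleated erythrocytes carrying growth factor and protease transcripts can accumulate and raise the bulk signal. Results elsewhere are mixed, so anyone with newt samples should check the blood directly. But my samples are from adult mice, whose mature red cells have no nuclei, so that mechanism does not apply. I will report the fold changes as usual and propose in situ hybridization to distinguish the standard candidates.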